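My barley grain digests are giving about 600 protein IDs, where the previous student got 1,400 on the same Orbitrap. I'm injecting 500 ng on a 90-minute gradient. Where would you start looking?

Start by injecting 200 ng of a HeLa standard, or your lab's usual QC digest. A poor result against its history points to the LC-MS, while a normal one points to your prep or search. Meanwhile, search one of the student's raw files with your settings. If it also gives about 600, the difference is the database, FDR or protein grouping.

Otherwise, overlay your chromatogram on theirs and check these in order:

- A weak signal suggests less than 500 ng is reaching the column. Measure peptides after desalting, since protein assays miss cleanup losses.
- A few huge peaks suggest hordeins or other abundant proteins dominate. Compare protocols, because a salt-soluble extract leaves most hordeins behind, and confirm they used mature whole grain without fractionation.
- Missed cleavages above roughly 25% suggest poor digestion, plausible with barley's trypsin inhibitors. Reduce and alkylate thoroughly, dilute urea below 1 M and use Lys-C plus trypsin.
- Peaks spaced 44 Da apart indicate PEG or detergent. Replace the suspect reagents and use SP3 cleanup.
- Broad peaks or unstable spray call for a fresh column or emitter, and mass errors call for calibration.

If nothing stands out, run one of their leftover digests beside a fresh prep of their flour, using the acquisition method stored in their raw file.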